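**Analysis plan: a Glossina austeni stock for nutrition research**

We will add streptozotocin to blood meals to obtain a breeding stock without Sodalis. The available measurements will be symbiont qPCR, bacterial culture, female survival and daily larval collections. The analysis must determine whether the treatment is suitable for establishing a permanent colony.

**Dose and rationale.** Females will receive either untreated blood or 0.5 µg/ml at all feeds from emergence. In laboratory Glossina morsitans morsitans, this regimen clears offspring without sacrificing fecundity, whereas 2.5–20 µg/ml produces atrophied ovaries and no deposition beyond the first cycle, with Wigglesworthia density unaffected. We will therefore verify the low dose in G. austeni and measure fertility directly.

**Primary outcome.** Larvae per surviving female will be compared between groups for each of at least two cycles. Cycles will be reported separately, because a good first cycle could mask a later collapse in a pooled total.

**Supporting outcomes.** Offspring will undergo Sodalis qPCR and microaerophilic culture, with untreated flies serving as positive controls. Each remaining symbiont will be expressed as genome copies per host genome and compared with age-matched controls.

**Decision rule.** Impaired fecundity or depletion of other symbionts will prompt a dose reduction. Residual Sodalis will prompt a small increase, remaining below 2.5 µg/ml. We will found the stock on a dose that clears offspring, retains the other symbionts and sustains second-cycle output.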